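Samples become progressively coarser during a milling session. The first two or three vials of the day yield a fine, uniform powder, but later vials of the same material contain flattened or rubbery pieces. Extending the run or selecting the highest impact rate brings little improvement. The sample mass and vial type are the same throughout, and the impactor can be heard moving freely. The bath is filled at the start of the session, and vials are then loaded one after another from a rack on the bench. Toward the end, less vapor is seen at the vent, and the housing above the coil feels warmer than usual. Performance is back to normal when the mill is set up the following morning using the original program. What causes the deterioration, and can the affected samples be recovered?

The liquid nitrogen is almost certainly running low. Every warm vial and every run boils some away, until the samples no longer get cold enough to be brittle and flatten instead of shattering. Less vapor, a warmer housing and recovery after the morning fill all fit. Longer or faster runs just add heat, and a warm coil also drives the impactor less strongly.

Stop when the housing feels warm, because running without enough nitrogen can damage the coil. Refill to the marked level, let the vigorous boiling settle, and then check the level before every vial. Expect to top up every one or two vials, or use autofill if available. Work with good ventilation, a face shield and cryogenic gloves.

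Insufficient precooling may contribute, since the first vials often get extra cold time during setup. Give each about 10 to 15 minutes, and chill waiting vials in the precooling chamber or a separate dewar to speed things up. Return to the original program, with one to two minutes of cooling between cycles.

To confirm the cause, refill late in a session and run a fresh vial with your usual settings. Fine powder settles it. If it is still coarse, lengthen the precool. If the housing keeps warming with a full bath, have the mill serviced.

Most affected samples can be recovered. If they are still in their vials, cool them fully and rerun the original program. Regrind the whole sample, since removing the fines can bias its composition. Dry any that picked up condensation, if the analysis permits, and let dry samples reach room temperature before opening.

Regrinding cannot undo damage from warming. Material for elemental or bulk composition analysis should be fine, but use fresh sample for RNA, enzyme activity, volatiles or labile metabolites. If it is irreplaceable, flag it and compare its quality with an early vial before relying on it.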